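Attaching pop-up satellite tags to spurdog for a year

On adult female spurdog, a trailing pop-up tag can be carried on two flank plates wired together through the body. An obvious site is the muscle slightly behind the first dorsal fin, clear of the fin spine. However, wires placed there can work out through the tissue, and the tag comes away with its plates and harness still attached. On a year-long deployment, expect to lose most such tags at around six to seven months. That estimate rests on a single season, so the timing is not a firm cutoff.

Set the plates forward, one on each side below the fin, so that the front wire crosses the cartilage just where the first dorsal spine starts. This placement can hold for a full year.

A workable assembly uses two 45 × 10 × 2 mm plastic plates over 3 mm silicone pads, with 0.8 mm stainless steel wire and a harness of 1 mm braided nylon. No insertion depth is established, so first locate the cartilage and vertebral column in a similarly sized carcass. Pass the front needle from flank to flank through the cartilage, keeping clear of the vertebral column, and pass the second through the muscle behind it to match the plate holes. Draw the wire through and secure the plates. Make the harness loop just long enough for the tag to trail clear of the fin, as a precaution against entanglement.

The forward placement is known to work with MiniPAT-348 tags on pregnant females over about a metre long. Its performance on smaller spurdog, with other tags or beyond a year is not established. The cartilage itself may be what holds the wire, but this has not been shown. Losses from the rear site are known in females under a metre, so larger sharks may simply hold wires better at either site.

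To check, pilot the forward placement on sharks of your target size and recover any tags that surface early. If tags hold to term, continue. If they come away with plates and wire intact, recheck the wire path and program release for before those losses began. If you cannot run a pilot, default to the forward site on large females.

The rear site generally serves for deployments of up to about six months, though with little margin. For anything longer, put the front wire through the cartilage.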